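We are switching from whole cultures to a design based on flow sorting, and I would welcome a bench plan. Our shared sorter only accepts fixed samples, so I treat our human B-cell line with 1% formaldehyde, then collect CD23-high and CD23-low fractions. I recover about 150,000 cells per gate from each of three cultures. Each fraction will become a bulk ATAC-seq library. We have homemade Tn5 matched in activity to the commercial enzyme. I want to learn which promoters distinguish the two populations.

The fixation your sorter requires changes the best tagmentation temperature. Live-cell protocols specify 37 °C, and heating those nuclei further erodes enrichment at transcription start sites (TSSs). Crosslinked nuclei respond the opposite way, gaining roughly half again at 55 °C. For a promoter comparison, I would accept the accompanying rise in mitochondrial reads and small dip at enhancers.

1. Reserve cells from each gate for a trial at both 37 °C and 55 °C. Little is known about how widely the benefit holds, so confirm it after sorting.

2. Prepare permeabilised nuclei, and take up 20,000 per tube in 6.6 µL of PBS containing 0.04% BSA.

3. Mix in 10 µL of 2× Omni or Nextera buffer, 0.2 µL of 1% digitonin, 0.2 µL of 10% Tween-20, 2 µL of water and 1 µL of loaded Tn5. Your homemade enzyme is suitable.

4. Hold the tubes still in a thermocycler for 30 minutes at 55 °C, or at 37 °C for the comparison tubes.

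5. Add 60 µL of 10 mM Tris at pH 8.5, supplemented with 0.067% SDS and 1.33 mg/mL proteinase K. Leave for 15 hours at 65 °C and 1,000 rpm, then purify, amplify and sequence.

6. Pile up coverage around TSSs and divide the summit by the level 2 kb out. Also note the mitochondrial proportion, coverage of your promoters and the proportion of nuclear reads within a pooled peak set. Expect that final number to look similar even when promoters improve. Ignore the share of sub-nucleosomal fragments when choosing, as it is unreliable between protocols.

7. Set your minimum depth to the nuclear reads wanted divided by one minus the mitochondrial proportion. That will probably mean about twice as many reads.

8. If the trial supports 55 °C, use it for both gates in all cultures. Mixing temperatures would create accessibility differences that you might attribute to CD23 status.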